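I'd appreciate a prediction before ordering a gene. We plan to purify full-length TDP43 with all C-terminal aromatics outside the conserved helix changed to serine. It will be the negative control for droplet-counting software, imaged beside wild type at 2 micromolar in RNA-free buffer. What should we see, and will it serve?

Mutations chosen to remove one property often remove another, which misleads when the second affects the readout. In a bacterial kinase, for instance, tyrosine replacements meant to prevent phosphorylation probably also break a subunit contact, confusing its effect on polysaccharide output. Your construct does have extra damage: it lacks two tryptophans that support splicing, so a splicing experiment would call for changing only the phenylalanines.

But you are only counting droplets. Lost splicing activity cannot alter whether software correctly reports an empty field, and the substitutions include the phenylalanines on which condensation depends. Expect droplets from wild type under its usual condensing conditions, and a uniform field from the mutant. Order it as designed and image both with identical settings.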